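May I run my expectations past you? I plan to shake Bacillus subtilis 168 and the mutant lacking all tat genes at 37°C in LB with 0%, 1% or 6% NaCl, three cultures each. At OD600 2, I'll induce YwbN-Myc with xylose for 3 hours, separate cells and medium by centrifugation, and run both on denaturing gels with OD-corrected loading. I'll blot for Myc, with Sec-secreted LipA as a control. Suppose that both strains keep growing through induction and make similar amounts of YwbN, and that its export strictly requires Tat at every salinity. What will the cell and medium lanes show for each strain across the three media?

Let me start with where the protein can go. Both strains make similar amounts of YwbN-Myc, so both should have it in their cells. The parent can export it and remove the signal peptide, whereas the mutant has no route out under your assumption.

The other way into the medium is lysis, and I do wonder about that at 6% NaCl, since spilled protein in the mutant would look like Tat-independent secretion. But 6% is about 1 M, which B. subtilis handles by accumulating compatible solutes, albeit with slower growth. These cells will have adapted on their way to OD 2, and you are spinning them out of the same medium, so there is no sudden osmotic shock before the fractions are separated. To mimic secretion, a substantial fraction would have to break open, which fits poorly with both strains continuing to grow through induction. The little lysis that occurs in any culture might leave a trace on a long exposure, but it should not approach the parent's secreted band.

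LipA travels through Sec, so it should appear in the medium of both strains. Its level need not be identical across salinities, but its presence will show that a blank Myc lane comes from a culture that was secreting and a sample that was properly recovered.

So I expect the same pattern at 0%, 1% and 6% NaCl. Strain 168 will show YwbN-Myc in the cell lanes, as precursor and possibly some processed protein, and a clear mature band in the medium lanes. The tat mutant will show it in the cell lanes, mainly as the slightly larger precursor and perhaps more strongly than the parent, while its medium lanes will be essentially blank for Myc at all three salinities.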